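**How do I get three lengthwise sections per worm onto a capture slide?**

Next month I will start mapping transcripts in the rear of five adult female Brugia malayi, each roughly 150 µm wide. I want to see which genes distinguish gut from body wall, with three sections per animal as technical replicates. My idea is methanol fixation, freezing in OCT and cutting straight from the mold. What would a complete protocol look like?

**Best answer:** Don't cut straight from the mold. Move each frozen piece onto flattened OCT on the cryostat chuck and embed it again there. With methanol-fixed Brugia, you get several intact longitudinal sections more easily this way. That is what bench work shows, though there are no yield counts behind it.

Start by giving the worms three PBS washes, followed by 5 minutes in 100% methanol at -20 °C. Add a brief hematoxylin stain, which lets you find them in the frozen compound. Cut a posterior piece of about 5 mm from each, cover it with OCT in a mold and freeze it at once. Keep the blocks at -80 °C.

On cutting day, do the re-embedding, which is the step that matters most. The exact transfer details are untried, but I would begin by planing an OCT bed with the blade and then touching neither the head angle nor the chuck rotation. Pare the old compound away from the piece, set it on the bed and cover it with fresh OCT.

Once it is frozen, section at 8 µm. You will have fewer than 20 sections from the entire thickness, so be ready to collect as soon as you reach tissue. Do not let one section's OCT overlap another's on the slide.

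Blocks cut directly can give usable data, but getting three whole sections from one can be a struggle. The probable culprit is that the worm sits at a slight angle to the face you aligned, so each cut catches only part of its length.

You aren't trading away RNA quality, because the RNA integrity number of these fixed worms is about the same after the extra handling.

Re-embed the pieces from all five females, and take three intact sections from each for your slide.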